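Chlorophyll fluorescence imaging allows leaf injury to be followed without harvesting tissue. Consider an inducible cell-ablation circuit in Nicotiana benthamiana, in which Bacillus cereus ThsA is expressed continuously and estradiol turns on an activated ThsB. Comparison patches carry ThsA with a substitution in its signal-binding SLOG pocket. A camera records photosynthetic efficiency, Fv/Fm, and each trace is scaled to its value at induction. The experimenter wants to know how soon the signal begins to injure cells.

An inducible producer controls timing only if the enzyme waits for it. Because the SLOG domain appears to inhibit ThsA as well as receive its signal, a pocket mutant may start draining NAD+ as soon as it accumulates. The comparison patches may already be declining at induction, and scaling each trace conceals that head start.

Validate the mutant with the producer construct omitted, since inducible promoters can leak. In eds1 leaves, place it beside wild-type ThsA, inactive N112A, empty vector and constitutively active SARM1. Record unscaled Fv/Fm through day six. Measure NAD+ and protein at about 40 hours, because imaging may miss partial depletion. At comparable abundance, depletion beyond wild type marks a gain of function. If the baseline is normal, add active producer, which should have no effect on a truly signal-blind mutant.

Time the onset of injury against estradiol-treated patches carrying wild-type ThsA and an inducible, catalytically dead ThsB. The mechanism of autoactivity is unsettled and the evidence is narrow, so repeat this validation for each ortholog and host.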